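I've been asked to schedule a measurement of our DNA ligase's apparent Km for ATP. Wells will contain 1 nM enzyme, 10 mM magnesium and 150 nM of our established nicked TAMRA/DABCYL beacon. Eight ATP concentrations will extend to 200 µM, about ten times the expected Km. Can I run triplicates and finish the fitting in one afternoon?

A titration to ten times Km makes me ask what is becoming concentrated, because some materials give less signal as their molecules crowd together. A beacon like ours can brighten late above about 300 nM, possibly because beacons quench each other. In a DNA titration, that would imitate substrate inhibition, and I would need a lower series and time for a gel.

That problem requires the beacon concentration to climb. Mine is 150 nM in every well, inside the working range. Only ATP rises, and it carries neither dye nor quencher, so the top wells contain no more reporter than the bottom ones.

One afternoon should do. I'll run the 24 reactions with the usual blanks and standards, keep the full ATP range, and fit initial rates to Michaelis–Menten, reporting an apparent Km at 150 nM DNA.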